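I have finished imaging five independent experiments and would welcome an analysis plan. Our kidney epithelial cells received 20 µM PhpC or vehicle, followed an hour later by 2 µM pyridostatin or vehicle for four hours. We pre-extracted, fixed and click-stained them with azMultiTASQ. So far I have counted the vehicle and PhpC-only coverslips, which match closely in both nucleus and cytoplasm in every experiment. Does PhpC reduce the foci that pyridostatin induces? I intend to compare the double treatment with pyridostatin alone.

Your intended comparison will answer the question. It becomes misleading when PhpC shifts the baseline, as it can with this staining, since foci added by PhpC itself may offset those it prevents. Your PhpC-only counts match vehicle in both compartments, under the same protocol and in the same experiments. Both pyridostatin groups therefore start from one background, and you can compare them directly.

1. Segment the remaining images as you did the controls. Exclude nucleoli, and draw cell outlines by hand wherever the cytoplasm is too faint for the software.

2. Count nuclear and cytoplasmic foci separately. Within each experiment, keep the thresholds that you used for its controls.

3. Inspect the brightest cells to make sure that neighboring spots are still resolved. Merged foci would make the counts too low.

4. Calculate the mean foci per cell for each condition, compartment and experiment. Your sample size is the five experiments, however many cells you imaged.

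5. Confirm that pyridostatin alone clearly raises counts over vehicle. Without that rise, there is no induction for PhpC to suppress.

6. Divide the double-treatment mean by the pyridostatin mean within each experiment. Test the five log ratios against zero with a one-sample t test, which keeps the pairing between coverslips stained together.

7. Report the geometric mean ratio and its 95% confidence interval for each compartment. Plot all four conditions so that readers can see the matching controls.

A ratio reliably below one shows that PhpC reduced the induced foci, which supports their dependence on G-quadruplex folding. A wide interval spanning one leaves the question open. Even a ratio close to one would not exclude folding, because PhpC binds weakly and may fail to oppose the ligand at this dose. Keep the PhpC-only coverslip if you later change the cell line, probe or fixation.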